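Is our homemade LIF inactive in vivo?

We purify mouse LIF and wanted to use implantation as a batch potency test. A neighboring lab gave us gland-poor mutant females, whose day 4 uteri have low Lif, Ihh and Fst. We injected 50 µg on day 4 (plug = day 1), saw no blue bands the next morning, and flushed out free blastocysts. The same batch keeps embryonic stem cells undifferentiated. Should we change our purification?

First find out when these females become receptive, because an unprimed uterus can make good LIF look inactive. Low Ihh and Fst point to sluggish progesterone signaling, so priming may have been unfinished when you injected.

Run Ihh, Hdc, Fst and Ltf on mutant uteri from days 4 and 5, with day 4 controls as the reference. You are looking for the first three to rise and Ltf to fall to reference levels. If that happens on day 5, give 50 µg intraperitoneally at 09:00 that morning. Read blue bands on day 6 and verify COX2 around the embryos. Include vehicle and known active LIF groups on the same schedule. Suspect your purification if the known material works and yours fails.

Use attachment as the potency endpoint, since decidualization after late rescue can be poor even with good protein. Whether longer priming repairs that is a separate question, tested by holding embryos in diapause with ovariectomy and daily progesterone before giving LIF.

Support for day 5 comes from a single line. If your markers never recover, switch to glandless mice with normal progesterone responses and dose on day 4.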